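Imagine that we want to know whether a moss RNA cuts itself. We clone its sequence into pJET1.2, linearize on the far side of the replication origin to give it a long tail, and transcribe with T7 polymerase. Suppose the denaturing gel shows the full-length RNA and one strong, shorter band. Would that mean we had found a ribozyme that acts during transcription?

Remake the RNA from a template ending before the origin before you claim a ribozyme. On a pJET1.2 derivative cut beyond the origin, roughly half of T7 transcripts made at 37 °C end inside it. You would therefore expect a shorter band even if the moss sequence did nothing. See whether its size places the end in the origin.

If you need the tail, first try extra insert DNA or an origin-free template, and check that RNA for new stops. Then isolate the full-length molecule and test whether it cleaves itself.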